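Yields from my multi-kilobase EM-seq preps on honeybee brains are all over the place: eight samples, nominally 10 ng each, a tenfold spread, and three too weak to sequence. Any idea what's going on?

My first suspect is uneven recovery during the bead cleanups, where modest losses compound quickly at 10 ng. In order, I'd consider these causes:

1. Long DNA is staying on the beads. Mix the stock thoroughly, elute while pellets are still glossy, and allow 10 minutes at 37°C in low-bind tubes.
2. The inputs aren't really 10 ng. RNA inflates absorbance readings and long DNA samples unevenly, so treat with RNase and measure by Qubit after shearing.
3. Some extracts are degraded or nicked. Nicked DNA can look intact until denatured, so keep brains frozen until lysis and extract gently.
4. Eye pigment is inhibiting the PCR. Dissect away the retina and ocelli, and repurify any tinted extracts.

To separate these, requantify and size the remaining DNA, then prep one strong and one weak extract in duplicate alongside good control DNA. Disagreeing duplicates point to handling, while a consistently weak extract points to the sample. If that extract also delays a spiked control in qPCR, it contains an inhibitor.

Standard denaturation (20% formamide, 85°C) is unlikely to explain the spread, but can lower all your yields, probably by breaking long strands. On a split sample, try 6.6 µL eluate plus 13.4 µL formamide at 80°C for 10 minutes, then chill and add the deamination reagents directly.

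For the next batch, run qPCR on a little converted DNA to set the cycle number. You may rescue the three weak libraries with three or four more cycles, though duplicates will rise. If you have spare DNA, remaking them from 20 to 30 ng is safer.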